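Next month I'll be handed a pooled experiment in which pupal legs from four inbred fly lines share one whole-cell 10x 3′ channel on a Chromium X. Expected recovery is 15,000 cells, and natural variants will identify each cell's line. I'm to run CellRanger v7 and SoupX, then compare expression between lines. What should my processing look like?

Before subtracting anything, I'll compare SoupX's estimate on default calls with estimates on the top 15,000, 16,500 and 18,000 barcodes. Version 7 routinely calls extra low-UMI barcodes in pupal legs, and they can raise the estimate, which would strip too many counts from all four lines.

If the values drop and then hold steady, and the excluded barcodes show no markers of their own, I'll rerun with `--force-cells=18000`. I'll loosen that cap if the histogram loses its low peak, then cut off what remains of that peak at the valley.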